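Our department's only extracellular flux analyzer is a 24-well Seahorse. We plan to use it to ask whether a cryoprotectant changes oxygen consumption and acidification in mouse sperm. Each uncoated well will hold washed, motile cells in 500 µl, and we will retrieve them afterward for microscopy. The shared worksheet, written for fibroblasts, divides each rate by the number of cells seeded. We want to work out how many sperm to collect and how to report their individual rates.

These sperm occupy the whole 500 µl, whereas fibroblasts lie on the floor. The lowered probe isolates only a thin layer at the bottom, leaving most swimmers outside the measurement.

Call the enclosed volume v and the sperm concentration c. The sensor follows c × v cells, each contributing a rate r. Thus measured rate = r × c × v, which rearranges to:

**r = measured rate / (c × v).**

The worksheet instead divides by c × 500 µl and returns only v/500 of the true value. If v were 7 µl, it would be about 70-fold too low.

The speed at which oxygen concentration falls is the total consumption divided by v, or r × c. Concentration therefore governs the signal. On an XFp, a workable concentration is 40,000 sperm per µl, equivalent to eight million in 200 µl. Depletion is temporary because mixing replenishes oxygen after each reading, so the sperm need no tethering.

These relationships give the procedure.

1. Confirm v for your instrument and plate with the manufacturer.
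2. Calculate a starting load. Matching the XFp concentration takes 20 million sperm in 500 µl. Include lower loads, since the figure comes from one strain on a different model.
3. Using wide-bore tips, suspend the cells in modified Tyrode's (37°C, pH 7.4) whose HEPES and bicarbonate are replaced by NaCl. Include cell-free blanks.
4. Begin with 12 minutes of equilibration and cycles comprising two minutes of mixing, one of waiting and three of measurement.
5. Require full oxygen rebound and a level untreated baseline. If oxygen stays low, extend mixing or dilute the cells.
6. Set aside two initial cycles and average the next four.
7. Remix each well after the run, count 10 µl to obtain c, and solve for r.

Settling violates the assumption of even concentration and overestimates r. Preserved motility is also unproven, so judge retrieved cells against an aliquot held for the same time.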